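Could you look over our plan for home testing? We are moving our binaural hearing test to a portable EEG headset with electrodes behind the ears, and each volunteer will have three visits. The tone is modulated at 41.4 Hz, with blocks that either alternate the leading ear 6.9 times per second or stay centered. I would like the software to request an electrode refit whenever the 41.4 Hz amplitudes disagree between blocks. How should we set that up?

Move the modulation to 82.8 Hz first. The alternation response has a sixth harmonic at precisely 41.4 Hz, which may raise that peak despite the suppression that single phase changes cause. Your software could end up rejecting perfectly seated electrodes. By the twelfth harmonic, little energy should remain.

This is unverified for your headset, so pilot it. Check that 82.8 Hz is measurable and that alternation adds no appreciable peaks at 75.9 or 89.7 Hz. Until then, trigger refits from noise in nonharmonic bins and from rejected epochs.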